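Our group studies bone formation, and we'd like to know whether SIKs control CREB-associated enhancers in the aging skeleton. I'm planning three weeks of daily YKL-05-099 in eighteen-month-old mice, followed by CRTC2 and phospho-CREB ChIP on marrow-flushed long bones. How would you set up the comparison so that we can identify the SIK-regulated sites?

Most people would compare drug with vehicle and label every gained peak SIK-regulated. That would also count responses to any hormone the drug raises. In young mice, one dose of YKL-05-099 raises parathyroid hormone (PTH), likely explaining a severalfold phospho-CREB gain at kidney Cyp27b1 enhancers. SK-124 recruits CRTC2 there without either change. Results are mixed across labs, and old bone under daily dosing may behave differently, but bone responds to PTH, so you have good reason to check.

Put SK-124 first, with YKL-05-099 and PTH as comparators and a matching vehicle for each. After the first and last doses, measure serum PTH at 0.5, 1 and 3 hours, and sample at harvest too. Bleed controls on the same schedule. Choose your chromatin harvest from a short time course in bone, since kidney timing may not transfer.

Peaks shared only by PTH and a PTH-raising drug are probably hormonal. Reserve your list of probable SIK-regulated sites, direct or indirect, for peaks gained with both inhibitors, including one that leaves PTH flat in your animals.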